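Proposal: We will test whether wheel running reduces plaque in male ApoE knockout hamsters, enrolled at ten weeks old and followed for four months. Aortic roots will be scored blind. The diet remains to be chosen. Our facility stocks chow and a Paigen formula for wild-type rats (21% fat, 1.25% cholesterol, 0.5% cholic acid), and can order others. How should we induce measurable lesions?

Review: Any enriched diet will give these animals more of something they were bred to remove poorly. When removal cannot keep pace with intake, an ordinary chronic challenge can become an acute overload, and its record in normal animals offers little assurance. Here the deletion hinders lipoprotein clearance, so the stocked formula might cost you both runners and sedentary animals before exercise could make any difference.

That formula can kill every ApoE knockout rat in a group within two weeks, suddenly and apparently through pulmonary edema, although wild-type rats tolerate it for months. Lipid overload is the probable cause. Laboratories report mixed results even in rats, so in hamsters this is only a suspicion to test.

First establish whether chow gives enough disease. If it does not, pilot a milder diet, such as a cholate-free Western formula, in a few knockouts for at least four weeks. Check breathing and activity twice daily, and measure lipids at baseline, around day five and weekly. Withdraw the diet if lipids keep climbing steeply, and euthanize any hamster with labored breathing.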